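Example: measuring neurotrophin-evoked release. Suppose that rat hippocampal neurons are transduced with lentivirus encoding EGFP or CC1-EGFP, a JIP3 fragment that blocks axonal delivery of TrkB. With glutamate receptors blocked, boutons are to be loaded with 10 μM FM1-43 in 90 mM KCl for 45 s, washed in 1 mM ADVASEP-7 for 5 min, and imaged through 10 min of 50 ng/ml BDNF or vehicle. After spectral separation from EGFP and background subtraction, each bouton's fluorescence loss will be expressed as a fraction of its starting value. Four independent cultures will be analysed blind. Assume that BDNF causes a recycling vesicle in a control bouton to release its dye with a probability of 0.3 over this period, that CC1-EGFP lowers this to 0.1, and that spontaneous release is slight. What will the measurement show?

I'll begin with how much dye there is to lose. Strong depolarisation for 45 seconds should label much of the recycling pool, roughly several tens of vesicles per bouton. With fifty labelled, a control bouton would empty about fifteen and a CC1-EGFP bouton about five. Neither comes near exhausting its pool. The corresponding rates are roughly 0.036 and 0.011 per minute, while FM1-43 leaves exposed membrane in seconds, so washout will not limit the signal. The stated probabilities already refer to dye release, so brief fusion events need no further correction.

Could CC1-EGFP reduce loading and mimic poor release? If it halved the labelled pool, I would have twenty-five vesicles losing two or three on average, which is still 10%. Dividing by each bouton's starting signal cancels the loading difference. It would matter only if boutons became too dim to measure or if unreleasable fluorescence dominated. To make a true 30% loss look like 10%, two thirds of the starting signal would have to be unreleasable, in that group alone. That is unlikely after ADVASEP washing, spectral separation and background subtraction, particularly as KCl loading does not require BDNF signalling. The starting intensities will also reveal any large deficit.

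Bleaching competes over the same ten minutes. With modest illumination I would expect roughly a few percent, and the matched vehicle recordings measure it along with the slight spontaneous release. A 5% loss from bleaching would give raw declines of about 33.5% and 14.5%, leaving the contrast clear and correctable.

I therefore expect BDNF to cause about 30% fluorescence loss in EGFP boutons and about 10% in CC1-EGFP boutons after vehicle correction, with vehicle traces nearly flat. Individual boutons will scatter, and residual surface dye may lower both figures slightly, but the averages should faithfully show a reduction of about two thirds in BDNF-evoked release.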